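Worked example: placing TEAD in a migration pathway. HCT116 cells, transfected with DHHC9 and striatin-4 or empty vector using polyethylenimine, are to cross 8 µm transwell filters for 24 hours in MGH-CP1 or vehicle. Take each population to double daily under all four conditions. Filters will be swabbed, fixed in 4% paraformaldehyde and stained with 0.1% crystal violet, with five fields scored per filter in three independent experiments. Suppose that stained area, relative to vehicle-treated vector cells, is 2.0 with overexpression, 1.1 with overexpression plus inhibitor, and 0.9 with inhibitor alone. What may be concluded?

Stained area reflects both how many cells are available and how readily they cross, so we should ask whether MGH-CP1 simply leaves fewer cells. To turn 2.0 into 1.1 that way, it would have to cut cell numbers by about 45% within the day. Here, all four populations double daily, so killing or slowed growth cannot account for the difference. The inhibitor also lowers the vector signal by only 10%, which argues against a general impairment of movement.

Next, compare the effect of overexpression within each treatment. In vehicle, it raises stained area from 1.0 to 2.0, a gain of 1.0. In inhibitor, it raises it from 0.9 to 1.1, a gain of 0.2. The TEAD inhibitor therefore removes about 80% of the added migration while largely sparing the baseline.

We conclude that DHHC9 and striatin-4 together roughly double HCT116 migration, and that most of this increase is sensitive to MGH-CP1. This supports a requirement for TEAD activity in the added migration, consistent with TEAD acting downstream of the pair.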